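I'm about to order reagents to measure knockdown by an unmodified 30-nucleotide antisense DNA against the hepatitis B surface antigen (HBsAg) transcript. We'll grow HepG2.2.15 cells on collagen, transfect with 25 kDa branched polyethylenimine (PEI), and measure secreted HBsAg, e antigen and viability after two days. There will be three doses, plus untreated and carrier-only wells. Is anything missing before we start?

Look at what your reference wells are spared: none has to take up a particle made with short DNA. Whenever the treated group alone bears part of the procedure, that part's effects get booked to the active ingredient. Plant stem pieces shaken with solvent can double their chromosomes, possibly from stress, and a doubling drug gets undeserved credit unless controls are shaken and screened too.

Your active ingredient is the sequence, and your unmatched burden is the complex, so you could overestimate knockdown if HepG2.2.15 cells share an effect that occurs in another producer line. Branched PEI with an unrelated 30-mer can reduce secreted HBsAg by 50-60%, though carrier alone does nothing. Viability and e antigen stay normal and won't warn you. Your lowest dose may not escape either, since suppression at this length is fairly flat across doses.

Add an unmodified, single-stranded, non-targeting 30-mer to the order. Complex it at the same PEI-to-DNA mass ratio and run it at all three doses. At each, divide the antisense signal by the control signal and subtract from one. Save cells to check that the target RNA falls against that control, and confirm any knockdown with a different transfection reagent.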